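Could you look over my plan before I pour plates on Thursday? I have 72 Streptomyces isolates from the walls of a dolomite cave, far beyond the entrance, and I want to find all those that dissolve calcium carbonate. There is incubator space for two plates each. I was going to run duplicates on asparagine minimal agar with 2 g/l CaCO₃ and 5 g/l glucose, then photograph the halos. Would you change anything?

Yes, leave the glucose out of one plate in each pair and make that your primary screen. Sugar helps on dilute nutrient agar, but on minimal medium it can prevent halos, so your duplicates could both miss most of your dissolvers. Keep the other plate at 5 g/l for isolates that need sugar. Incubate both with uninoculated controls for four weeks at 28°C, note growth separately, and accept a halo on either as positive. This advice rests on limited evidence, so check which plate finds more isolates that its partner misses.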